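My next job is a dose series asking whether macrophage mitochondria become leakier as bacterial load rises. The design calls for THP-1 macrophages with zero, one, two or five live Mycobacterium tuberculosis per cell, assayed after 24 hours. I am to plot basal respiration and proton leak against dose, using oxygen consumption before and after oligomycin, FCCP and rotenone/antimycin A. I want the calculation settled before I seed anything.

The top dose dictates the design. At five bacteria per cell, cells that have had FCCP consume more oxygen after rotenone/antimycin A than they did at baseline. If I subtract that, both curves will end below zero. Taking the background from wells without FCCP brings the values back above zero.

The two lighter doses could be inflated as well, which I can see by comparing final rates with and without FCCP. I can't reuse the uninfected background across the series either, since heavy infection itself raises non-mitochondrial consumption.

That makes eight groups, with each of the four doses split in two. All get a baseline measurement and 1.5 µM oligomycin. One half then gets 1 µM FCCP and the other gets vehicle. All finish with rotenone and antimycin A at 0.5 µM each.

For each dose, I will subtract the vehicle wells' final rate from their baseline for basal respiration and from their post-oligomycin rate for leak. Those are the values I will plot.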